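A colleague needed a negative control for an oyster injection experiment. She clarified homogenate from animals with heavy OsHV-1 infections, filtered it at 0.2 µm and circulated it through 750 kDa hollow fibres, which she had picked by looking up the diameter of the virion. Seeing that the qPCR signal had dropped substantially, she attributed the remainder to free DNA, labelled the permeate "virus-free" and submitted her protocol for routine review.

The label is unsupported. Fibres of this rating can pass about 5% of the virus, including infectious particles, and a twentyfold dose reduction may barely change mortality. Her control could be as deadly as her treatment.

She should switch to 500 kDa, calculate the residual dose as genomes per microlitre times microlitres injected, and compare survival of susceptible oysters receiving permeate, feed or seawater. That cutoff is only lightly validated, so her own assay must decide. Any remaining infectivity calls for another pass or a tighter membrane.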